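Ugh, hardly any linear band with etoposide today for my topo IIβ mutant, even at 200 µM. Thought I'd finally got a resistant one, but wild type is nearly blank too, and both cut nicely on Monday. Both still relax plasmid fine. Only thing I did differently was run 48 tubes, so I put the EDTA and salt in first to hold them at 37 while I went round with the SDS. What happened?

You almost certainly reversed the cleavage complexes before the SDS reached them. Etoposide only slows religation, and the break stays reversible until the enzyme is denatured. EDTA removes the free magnesium needed for further cleavage, and high salt drives the enzyme off the DNA once it reseals. Adding those at 37 °C is essentially a reversal assay, and a few minutes is enough to lose most of the linear band. That fits both proteins going blank while still relaxing normally, so today's gel tells you nothing about resistance.

Next time, add SDS first, to about 1% final, straight into each reaction at 37 °C, and mix immediately. Then add the EDTA and salt, followed by proteinase K, using Monday's amounts and digestion conditions. Once the SDS is in, the complexes are trapped and the tubes can wait while you finish the rest. Keep them off ice, as SDS precipitates in the cold, especially with potassium in the buffer. Today's stopped samples can't be rescued, because the DNA has already resealed.

For 48 tubes, use strips and a multichannel, or start and stop them in the same order at 15 second intervals. Put wild type and mutant in each batch so that any timing drift affects both.

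Before repeating the whole set, run wild type with 100 µM etoposide in two tubes, one stopped with SDS first and one in today's order, plus a solvent control. The linear band should return with SDS first. If it doesn't, try fresh etoposide and a fresh enzyme aliquot, since cleavage needs much more enzyme than relaxation and shows up a partial loss of activity sooner.

Your accident could be useful later, though. Adding salt or EDTA deliberately, then stopping with SDS at intervals from about 15 seconds to 10 minutes, will show whether the mutant reseals faster than wild type, which is one way it could be resistant.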